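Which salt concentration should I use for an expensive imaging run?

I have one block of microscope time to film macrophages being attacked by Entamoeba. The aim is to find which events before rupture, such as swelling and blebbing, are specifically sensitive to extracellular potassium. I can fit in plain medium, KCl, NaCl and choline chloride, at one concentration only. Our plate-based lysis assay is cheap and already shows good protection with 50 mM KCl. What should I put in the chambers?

Most people would carry 50 mM straight to the microscope. However, the control salts can also block much of the killing there, so you could film three similarly protected cultures and miss what potassium does. Let the cheap assay choose the dose.

1. Test all three salts in doubling steps from roughly 1.5 to 50 mM added. Include potassium sulfate at half those molarities.
2. Add amoebae immediately and read at about an hour. Subtract matching salt-only release, drop injurious doses, and scale to killing in plain medium.
3. Fit killing = B + (100 − B)/(1 + (c/IC50)^h), with added cation c, lower plateau B, midpoint IC50 and slope h.
4. Check that both controls have reliably higher IC50s than KCl, and that the sulfate matches KCl per potassium ion. Otherwise, you have no established selectivity to film.
5. Image where the curves separate most. For similar shapes, use √(IC50 of KCl × IC50 of the most potent control). If those were 10 and 40 mM, you would choose 20 mM.

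Keep both controls and titrate in your own macrophages, because existing estimates are imprecise and the stronger control can differ between cell types. The salts also reach the amoebae, so attributing an event to host channels requires a separate test, such as silencing them.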